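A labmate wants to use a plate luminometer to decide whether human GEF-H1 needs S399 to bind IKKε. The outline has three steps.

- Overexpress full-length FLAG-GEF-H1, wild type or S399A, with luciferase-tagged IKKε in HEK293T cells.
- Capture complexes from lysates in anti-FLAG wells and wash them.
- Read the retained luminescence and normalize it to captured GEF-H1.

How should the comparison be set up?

Add S886A and S399A/S886A to the same plate, and measure S886 phosphorylation on all four captured baits with a site-specific antibody. In these cells, S399A loses IKKε binding at least partly because inhibitory S886 phosphorylation rises, and adding S886A brings binding back. A dark well cannot distinguish this from a lost contact.

Using luminescence per captured bait, compare each single mutant with wild type. Compare the double with S886A, which itself increases binding. If binding returns even partly, score S399 as not essential, though it may contribute. Proceed with all four constructs.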